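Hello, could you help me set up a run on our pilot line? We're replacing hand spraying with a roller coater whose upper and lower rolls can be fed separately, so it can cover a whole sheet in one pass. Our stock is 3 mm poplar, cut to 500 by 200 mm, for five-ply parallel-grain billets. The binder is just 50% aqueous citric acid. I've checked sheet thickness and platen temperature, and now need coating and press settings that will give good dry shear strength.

Feed only the upper roll and keep the lower one dry. Feeding both would put coated faces together, which risks severe delamination with this binder. Weigh sheets to calibrate pickup to 13.4 g each, or 134 g/m². Coat four and leave the fifth bare. After six hours at 60 °C, stack them coated side up, with the bare sheet uppermost. At 180 °C, apply 1.5 MPa for 5 minutes, 3.0 for 10, 1.5 for 2.5 and 0.5 for 2.5. These are starting settings, so confirm intact edges and at least 1 N/mm² in dry shear.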